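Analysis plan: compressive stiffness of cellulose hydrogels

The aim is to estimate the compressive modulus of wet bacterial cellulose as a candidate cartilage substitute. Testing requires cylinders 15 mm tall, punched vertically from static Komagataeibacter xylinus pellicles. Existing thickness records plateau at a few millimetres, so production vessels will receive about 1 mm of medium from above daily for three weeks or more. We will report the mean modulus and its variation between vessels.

The modulus is meaningful only for cohesive specimens. Feeding at this rate can sink unsupported pellicles, producing loose stacks whose apparent stiffness partly reflects gaps closing. We will therefore secure stainless steel mesh level with the starting meniscus and begin feeding after the first pellicle forms within it. The aperture will be about 1 mm, since 0.2 mm prevents attachment and 2 mm increases harvest loss. That choice has only qualitative support, so attachment will be checked in every vessel. Before testing, pellicles will be sectioned vertically. Bonded laminations will be accepted, and sliding layers reported as culture failures.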